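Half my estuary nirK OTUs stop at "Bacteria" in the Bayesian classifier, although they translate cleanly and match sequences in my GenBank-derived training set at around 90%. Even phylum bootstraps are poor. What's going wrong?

The likeliest culprit is the labelling of your training set. GenBank nirK is dominated by environmental clones filed as "uncultured bacterium", so an OTU can match well and still inherit no useful name. Those entries also draw bootstrap votes away from named relatives.

To check, BLAST twenty affected OTUs against the training set and read the full lineages of the top ten hits. If most are unnamed, try for host names by retraining on isolates and well-classified genomes, including metagenome-assembled ones, trimmed to your amplicon and dereplicated. Save the clones, since they may be some OTUs' only close relatives.

If the hits all agree on a name, look for mismatched IDs or uneven ranks in the taxonomy file, and reformat it to a fixed set of ranks. If they span several phyla, the gene itself is the problem. nirK has been transferred horizontally and some genomes carry divergent copies, so close sequences need not have related hosts. More references or a lower cutoff won't resolve that.

For conflicting or clone-only matches, assign each reference to a clade on a tree of full-length NirK proteins, placing fragments with EPA-ng or pplacer. Include clones that fall within a clade, padding their missing ranks. Prefix every rank (`CladeX_Bacteria;CladeX_Phylum;` and so on) and retrain, so votes can accumulate for a clade even when the phylum is uncertain. Check accuracy with held-out references and confirm key OTUs on the tree, then report the clade, deepest supported taxon, nearest named relative and percent identity. Keep the unclassified OTUs in your diversity analyses, which don't depend on names.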